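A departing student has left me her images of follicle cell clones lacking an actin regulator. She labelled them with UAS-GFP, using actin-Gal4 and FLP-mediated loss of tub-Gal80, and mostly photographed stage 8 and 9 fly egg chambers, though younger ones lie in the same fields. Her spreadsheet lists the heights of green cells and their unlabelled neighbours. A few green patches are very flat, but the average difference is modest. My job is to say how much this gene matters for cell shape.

Her choice of stages worries me. With this driver, cells retaining Gal80 can turn green from stage 6, probably because there is too much Gal4 to repress. If half her green cells were non-mutant, her average would show only about half the real flattening.

So I'll first restage everything and measure clones younger than stage 6. Her older measurements have uncertain genotypes. Because the leak has been described only informally, I'll also count green cells at each stage in matched females without FLP.

To answer for stages 8 and 9, I need fresh clones identified by absence of ubiquitin-driven nuclear GFP. A dark patch isn't proof either, since pipetting can remove GFP and antibody staining from cells that look intact. I'll tease the ovarioles apart with needles, fix before pipetting with 1000 µl tips, look for twin spots, and check for false patches in identically treated ovaries unable to make clones.

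I'll call the requirement partial only if confirmed mutants at those stages still show a mild or mixed defect.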